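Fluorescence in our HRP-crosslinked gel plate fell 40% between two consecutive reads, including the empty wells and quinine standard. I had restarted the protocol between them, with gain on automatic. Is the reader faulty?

Probably not. Restarting most likely made the reader choose a lower automatic gain, often because the brightest gel had become brighter. That scales everything down together, including the empty wells and quinine.

- Compare the gain values in the two run files to confirm it.
- Reread twice at one fixed gain, restarting in between. Quinine should agree within a few percent. If it does not, check that filters, read height and flash count match, then call service if it persists.
- To rescue your data, subtract each read's blank and divide by its blank-corrected quinine signal, provided no wells were saturated.

For future runs, fix the gain so that a fully crosslinked gel reads about 70% of full scale, and keep quinine on every plate.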